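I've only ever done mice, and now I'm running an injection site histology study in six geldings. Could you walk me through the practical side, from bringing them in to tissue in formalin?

I'd do this with standing sedation and punch biopsies, working with an equine vet and an experienced handler. Each horse can carry every treatment and be its own control, though a systemic response may raise cell counts at its saline sites. If you expect one, include horses given only vehicle.

1. With ethical approval in place, allow one to two weeks to acclimatise. Check health, skin and tetanus cover, and agree a washout for anti-inflammatories.

2. Clip the sides of the neck gently two or three days ahead. Avoid shaving and scrubbing, which can leave microscopic ulcers and inflammation days later, even in skin that looks normal, and mask epidermal treatment effects. If you need to shave to ease sectioning, do it immediately before biopsy, when inflammation should have little time to develop.

3. Map sites at least 5 cm apart, with a separate one for each treatment and time point. Include saline, vehicle, prepared but uninjected skin and untouched skin, and rotate positions between horses.

4. Clean the sites gently and identically, then inject. For intradermal dosing, 0.1 mL through a 25 to 27 gauge needle is typical and should raise a bleb. Mark around each site, photograph it and refresh the marks daily.

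5. Record swelling diameter, heat, tenderness and rectal temperature at baseline, a few hours after dosing and daily. Biopsies at 24 and 72 hours suit an acute response.

6. For biopsy, the vet sedates, typically with intravenous detomidine at 10 to 20 µg/kg, with or without butorphanol. Place 1 to 2 mL of 2% lidocaine subcutaneously around each site, keeping it out of the sample. Don't scrub.

7. Take a 6 to 8 mm punch, rotating in one direction. Lift it by its deep edge and snip it free, since forceps easily crush the dermis. Close with a suture or two.

8. Put it straight into at least ten volumes of 10% neutral buffered formalin in a prelabelled pot. Fix for a consistent 24 to 48 hours. If you want RNA, halve it first and put one half in RNAlater.

Withhold feed until the horses are fully awake, check wounds daily and remove sutures at 10 to 14 days. If dosing is intramuscular, a punch won't reach, so plan ultrasound-guided needle biopsies instead. Either way, rehearse on cadaver tissue first.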